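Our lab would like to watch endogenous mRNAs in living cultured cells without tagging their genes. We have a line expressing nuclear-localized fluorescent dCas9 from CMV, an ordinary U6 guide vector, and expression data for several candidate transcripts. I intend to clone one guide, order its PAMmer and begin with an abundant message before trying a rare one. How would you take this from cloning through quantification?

The signal arises when guide-loaded dCas9 binds a transcript, with the PAMmer supplying the PAM, and travels with it into the cytoplasm. Unloaded protein accumulates in nucleoli, and excess protein leaks out as background. A single U6 cassette in a CMV line can therefore show nothing, even for an abundant target. The first three steps address that imbalance and matter most.

1. Design one plasmid with six cassettes, each containing a U6 promoter, the same spacer, a scaffold and a Pol III terminator. Add a separate CMV-mCherry marker with a polyadenylation signal.

2. Join them by Gibson assembly through unique linkers, grow the plasmid in a recombination-deficient strain and confirm that all copies remain. Make one-copy and three-copy versions too.

3. Move dCas9 to Tet-On if feasible, though your line is usable. Begin near 1 µg/mL doxycycline, 12 hours before transfection, and aim for visible nuclei with dark cytoplasm in the absence of guide.

4. Deliver both plasmid and PAMmer, since guide alone gives only partial relocation. Image about 24 hours later.

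5. For about 100 red cells per condition, compute (mean cytoplasmic intensity − background)/(mean nuclear intensity − background). Expect it to increase with cassette count and surpass a copy-matched non-targeting control. If nucleoli stay bright, suspect guide supply before the spacer.

6. Verify colocalization with smFISH and unchanged target RNA and protein levels. A PAM-proximal mismatch should weaken labeling, whereas a distal one may not.

7. If the rare message remains dim, use inducible dCas9 with 24 SunTag epitopes and scFv-sfGFP, both nuclear-localized. Target three sites, each with two cassettes and its own PAMmer, to recruit up to 72 fluorophores.

The evidence on copy number is narrow, and single cassettes have worked in other expression setups. Let your own series decide how many you need.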